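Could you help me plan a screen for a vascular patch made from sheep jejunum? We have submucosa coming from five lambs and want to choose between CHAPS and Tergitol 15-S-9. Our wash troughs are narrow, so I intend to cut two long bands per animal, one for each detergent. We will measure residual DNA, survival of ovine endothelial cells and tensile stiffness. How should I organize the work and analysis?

Look at the sheets before cutting those bands. In pigs, jejunal submucosa has adjacent smooth and wrinkled regions, which a lengthwise cut can send into different baths. Smooth tissue can support endothelium so much better that it outweighs the detergent effect, even when DNA, collagen and histology match. The pig evidence is narrow and may not carry over to sheep, so build in your own check.

1. Remove the serosa, spread each sheet and photograph it. Label any regions by texture, since position relative to the mesentery is not an established guide.
2. Separate the regions along their border, and record thickness and native DNA for each. If the sheet looks uniform, keep track of its two sides instead.
3. Cut each region from each lamb into short pieces and assign them randomly to both detergents. This is the essential step, because extra lambs cannot help if one side always gets CHAPS.
4. Confirm DNA removal, seed equally and follow the cells for at least seven days. The leader on the first day may fall behind.
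5. Average replicate pieces, then calculate CHAPS minus Tergitol for each lamb within each region. Report each region's mean difference with a 95% confidence interval. For five lambs, this is the mean ± 2.78 × SD/√5, where SD is the standard deviation of the five differences. Combine regions only if their differences agree.
6. Test stiffness along and around the gut separately in each region. A detergent may stiffen one region and hardly affect the other.
7. Compare regions given the same detergent to learn how much location matters in sheep. Check that the detergent ranking holds across lambs and agrees with cell spreading or tube formation.

This will identify a candidate in culture. Its behavior as an implanted patch needs separate testing.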